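Mass spectrometry takes stock of the small molecules in blood by turning them into ions. Some amino acids are detected with sodium attached, so removing most sodium ought to weaken their signals. For certain polar ones it does the reverse, probably because abundant sodium was suppressing ion formation.

Food chemists meet something similar when digesting blood plasma with an enzyme. Small dissolved substances, possibly salts, hold back the cutting, and washing them out through a membrane improves it. In both settings, the result depends on bystanders as well as on the molecule of interest.

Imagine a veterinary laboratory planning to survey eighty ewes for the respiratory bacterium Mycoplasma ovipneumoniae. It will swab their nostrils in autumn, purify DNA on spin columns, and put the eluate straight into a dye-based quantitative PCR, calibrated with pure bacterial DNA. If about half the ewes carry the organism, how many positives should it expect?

Once again, a delicate reaction must work amid material absent from its calibration, and such material tends to push readings down. Amplification corresponds to the ionisation or digestion, and residues from the nose to the sodium or salts. Abundant background DNA may be responsible, though that is unproven. Expect far fewer than forty positives, perhaps only a handful, making a widespread infection look rare.

Dilution does not cure the plasma digest, where enzyme is reduced in step with sample. In PCR, each well keeps its full enzyme supply. Losing nine-tenths of the target costs about 3.3 amplification cycles, but relieving inhibition can repay more than that, and can uncover several times more nasal positives.

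The laboratory should therefore run all extracts neat and at 1:10, accepting a specific product in either. Because even that can miss most carriers, it should preferably swab the nasopharynx, behind the nasal cavity, which yields more target, less background DNA and less inhibition.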